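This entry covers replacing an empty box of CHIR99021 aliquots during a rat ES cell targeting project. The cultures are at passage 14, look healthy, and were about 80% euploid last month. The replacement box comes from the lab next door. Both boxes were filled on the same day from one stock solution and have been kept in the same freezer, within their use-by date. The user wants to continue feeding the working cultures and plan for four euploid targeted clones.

Both boxes hold the same stock solution, so the supplier, the lot and any impurities are unchanged. Concern arises when CHIR99021 comes from a different supplier. Such a product can double aneuploidy or worse within about three passages, despite similar stated purity and normal growth, and it must first be qualified by karyotyping split cultures. Testing a new lot from the same supplier is also a sensible precaution. Here the cells will receive the material they were already growing in, so proceed normally, without a side-by-side comparison.

1. Copy the supplier, lot and preparation date into the culture record. This ties later karyotypes to the material used.

2. Thaw an aliquot, check that it is fully dissolved, and make medium at the usual concentration. The stock has the same strength, so the recipe needs no adjustment.

3. Feed the working cultures directly and continue passaging about every 48 hours. Holding up the project for a comparison would spend time and passages testing a solution against itself.

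4. Plan clone numbers from last month's karyotype, because it was measured with this very inhibitor. Divide the number of euploid clones wanted by the euploid fraction, which gives 4/0.8 = 5 correctly targeted clones. Keep a few more, since five is only an average and assumes that clone yield follows bulk euploidy.

5. Carry out targeting and freeze each confirmed clone early. An early vial provides a fallback if later culture goes wrong.

6. Karyotype each candidate before injection and apply the usual threshold. Individual clones can become aneuploid even in proven medium, and aneuploidy reduces germline transmission.

7. Count the remaining aliquots and reorder in good time. If the next purchase has to come from elsewhere, some of this stock will be needed to maintain the working cells and serve as the control.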